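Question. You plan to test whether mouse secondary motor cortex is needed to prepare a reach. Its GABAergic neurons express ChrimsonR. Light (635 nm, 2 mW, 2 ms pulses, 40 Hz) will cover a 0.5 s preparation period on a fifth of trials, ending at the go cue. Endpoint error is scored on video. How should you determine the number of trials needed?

Model answer. The design equates the end of a stimulus with the end of its effect. A circuit can stay suppressed well after its individual components should have recovered, so one stage gets blamed for the failure of the next. Here, inhibition may persist into the reach, making poor execution look like poor preparation. Extra trials would only measure that mistake more precisely.

The pulse rate must therefore be settled first. In this cortex, 10 Hz at the same width and power can silence fully, while faster trains can leave inhibition behind, for unknown reasons. Record from awake mice at 5, 10, 20 and 40 Hz, about 20 times each. Choose the lowest rate giving nearly complete suppression, confirm that recovery is brief relative to the reach, and calculate trial numbers from a pilot at that setting.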